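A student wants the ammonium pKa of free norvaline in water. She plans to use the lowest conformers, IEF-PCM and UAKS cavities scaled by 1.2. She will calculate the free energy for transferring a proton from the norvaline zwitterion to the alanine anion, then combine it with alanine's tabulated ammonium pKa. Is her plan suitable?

**1. When would these cavities call for a different solvent model?**

Unfitted amino acid pKa values referenced to computed water and hydronium average about two units too high with IEF-PCM. D-PCM with escaped-charge compensation removes most of that excess.

**2. Does her calculation fall into that category?**

No. Her reference is alanine, a close analogue of the same charge type. Hydronium never enters, and errors common to both molecules largely cancel.

**3. How should she proceed?**

She should keep IEF-PCM and put her transfer free energy into pKa(norvaline) = pKa(alanine) + ΔG/(RT ln 10).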